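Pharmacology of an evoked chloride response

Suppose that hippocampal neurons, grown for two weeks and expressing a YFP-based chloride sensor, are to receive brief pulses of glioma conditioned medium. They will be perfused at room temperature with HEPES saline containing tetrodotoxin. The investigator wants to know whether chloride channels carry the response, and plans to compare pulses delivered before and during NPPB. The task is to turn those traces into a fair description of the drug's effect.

Most people would first subtract any shift that accompanies the drug and compare the peaks, reasoning that a channel blocker cannot add chloride to a cell. In cultured hippocampal neurons, however, NPPB raises the baseline signal even as it reduces evoked responses. The rise disappears in low external chloride, an observation limited to a few cells with pH unmeasured. Treat the shift as potentially real chloride and proceed as follows.

1. Record a baseline in matched vehicle for at least 4 minutes.
2. Apply NPPB alone at 40 or 100 μM. Let the signal settle for 3–4 minutes and measure its displacement.
3. Deliver the pulse, and measure the evoked response separately.
4. Repeat in 8 mM external chloride. Replace NaCl with 147.5 mM sodium gluconate and KCl with 2.8 mM potassium gluconate, leaving calcium chloride and magnesium chloride at 2 mM each.
5. If the displacement persists, check pH and optical interference. Acid quenches YFP just as chloride does, and NPPB carries protons across membranes.
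6. Use current clamp to learn whether the drug moves resting voltage or blunts the depolarization produced by the medium. Either would affect how you interpret a smaller peak.

Voltage matters because chloride enters passively whenever the membrane is positive to the chloride reversal potential. NPPB depolarizes these neurons by about 10 mV, which may drive entry through routes that remain open. Alternatively, it may impair extrusion and expose an ongoing influx. Neither the substitution nor the voltage recording distinguishes these accounts, and attributing the rise to depolarization requires imaging under gramicidin voltage clamp.

For the present comparison, expect the displacement to be lost in the gluconate bath. On that result, report two effects of NPPB: a probable increase in resting chloride and a reduced response to the medium.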